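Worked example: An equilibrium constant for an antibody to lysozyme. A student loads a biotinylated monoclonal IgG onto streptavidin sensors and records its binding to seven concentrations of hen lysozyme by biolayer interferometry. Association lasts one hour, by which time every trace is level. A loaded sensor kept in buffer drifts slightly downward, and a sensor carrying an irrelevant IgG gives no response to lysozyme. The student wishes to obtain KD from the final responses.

Most people would begin by subtracting the buffer trace and fitting the plateau heights, and here that is correct.

The subtraction requires that the antibody be retained equally well with and without antigen. This can fail with capture on protein A or Fc receptors, from which certain antibodies escape more quickly after binding their target. An apparent plateau may then conceal ongoing loss, and an extended exposure to concentrated antigen or a covalently coupled surface is needed to reveal it. The student's antibody, however, is anchored by biotin to streptavidin. That attachment is effectively permanent over an hour and does not depend on an Fc-binding protein, so the concern does not apply.

The analysis therefore proceeds normally. Subtract the reference from each trace, average the last minute of association to obtain Req, and fit Req = Rmax·C/(KD + C), where C is the lysozyme concentration and Rmax is the saturating response. Confirm that the concentrations bracket the fitted KD and that the residuals show no trend, then report the value with its uncertainty.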